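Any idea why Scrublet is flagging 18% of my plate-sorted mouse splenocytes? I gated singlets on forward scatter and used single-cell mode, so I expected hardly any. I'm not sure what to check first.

My best bet is that Scrublet has set its threshold badly. It was designed for thousands of droplet profiles, and its automatic cutoff needs two clear peaks in the simulated doublet scores, which small plate datasets often lack. With your sort, I would expect a few percent at most.

1. Check the threshold first with plot_histogram(). If the simulated scores have no clear valley, or the cutoff slices through the main body of observed cells, disregard the 18%. Rerun on raw counts with expected_doublet_rate around 0.02, pooling comparable plates, then use call_doublets(threshold=...) to isolate any distinct high tail. Lowering the expected rate alone mostly rescales the scores.
2. Next, see whether it is flagging unusual single cells. Colour your embedding by score, plate and detected genes. Calls concentrated in one coherent population, such as plasma cells or cycling cells, probably reflect biology, so keep them. Calls concentrated in one batch suggest quality differences, so remove poor wells and run batches separately.
3. Some may be real doublets, since forward scatter gating can miss tightly attached pairs. Look for wells expressing two full programmes, such as Cd79a and Ms4a1 alongside Cd3d and Cd3e. More detected genes and, if you index sorted, greater pulse width or both surface markers support this. Remove those wells. Next time, add a side scatter width gate, include 2 mM EDTA and filter just before sorting.
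4. Mixing between wells can mimic doublets. Suspect this if blanks contain splenocyte transcripts or flagged wells share rows, columns or indices. Unique dual indices address index hopping, while spinning plates before unsealing limits splashes.

The quickest reality check is to plot summed B cell markers against summed T cell markers and highlight the flagged wells. These lineages dominate spleen, so a true rate of 18% would give an obvious double-positive group. If there is none, it is reasonable to drop Scrublet and filter on mixed lineage markers and ordinary quality metrics.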